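# In RAS-induced senescence, LY2584702 suppresses phospho-S6 but lowers IL1A and IL1B only slightly

When planning an S6 kinase (S6K) inhibitor experiment in senescent cells, you might expect a drug that suppresses phospho-S6 to lower inflammatory cytokines about as much as S6K depletion does. In human IMR90 ER:RAS fibroblasts, LY2584702 suppresses S6 Ser240/244 phosphorylation but, at 2 μM refreshed every two days, lowers IL1A and IL1B mRNA only slightly. S6K knockdown and mTOR inhibition both lower them more.

Phospho-S6 also misleads in the other direction. Knocking down either S6K1 or S6K2 reduces cytokine induction while barely changing phospho-S6. Knocking down both lowers phospho-S6 and reduces cytokines most.

The reason for the drug's weak effect isn't established. It spares 4EBP1 phosphorylation, which could explain the gap with mTOR inhibition. The gap with knockdown could reflect residual S6K activity toward other substrates, treatment timing or incomplete inhibition between refreshes. S6K1 is not simply a scaffold in replicatively senescent mouse fibroblasts lacking both kinases: wild-type S6K1 restores phospho-S6 and Il1a induction, whereas kinase-dead S6K1 restores neither.

The mismatch holds for this compound and siRNAs in IMR90 ER:RAS cells. Whether it extends to other inhibitors, cells, senescence triggers or animals isn't established. Expecting lower cytokines from genetic S6K1 loss is still right in senescent mouse fibroblasts and in aged or oncogenic Nras-expressing mouse liver. Phospho-S6 also remains useful for confirming that the drug is acting.

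Whatever the cause, measure cytokines directly in a pilot. Run vehicle, LY2584702, scrambled siRNA and combined S6K1/2 siRNA on a matched schedule, reading phospho-S6, IL1A and IL1B on the same day. Use the combined knockdown and 25 nM Torin1 as positive controls for cytokine suppression. Torin1 lowers these cytokines more than LY2584702 does side by side, but it inhibits mTOR and is not specific to S6K.

If phospho-S6 persists under the drug, fix the dosing first. If the positive controls fail to lower cytokines, troubleshoot them before judging the drug. If both drug and knockdown clearly lower cytokines, size the experiment from the pilot's drug effect. If the drug lowers phospho-S6 but only knockdown clearly lowers cytokines, plan for a small inhibitor effect. Should you then need stronger suppression through S6K, use combined knockdown, since the benefit of a PROTAC degrader isn't established. Otherwise, keep LY2584702 and power the experiment for a slight reduction, using your pilot data on that compound.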